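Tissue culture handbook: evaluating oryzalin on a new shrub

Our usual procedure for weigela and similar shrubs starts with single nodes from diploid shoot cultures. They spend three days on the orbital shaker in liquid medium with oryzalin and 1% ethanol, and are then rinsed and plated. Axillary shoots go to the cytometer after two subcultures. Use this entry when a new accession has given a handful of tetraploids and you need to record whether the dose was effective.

Those three days of shaking with solvent are a treatment in themselves, and may produce a few percent polyploids without oryzalin. Evidence for this is limited, so measure it for every accession.

1. Shake ethanol-only flasks beside the dosed flasks, and subculture them alike. Only the drug should differ.
2. Fill both groups equally, allowing for 60 or more survivors each. Zero polyploids in n shoots still permits a rate near 3/n.
3. Send one shoot from every survivor, including every control survivor, for cytometry. This step matters most, because survival counts cannot reveal background doubling.
4. Sample the untreated stock, since existing mixoploidy could also supply tetraploid shoots.
5. Tally tetraploids, mixoploids, octoploids and deaths separately. Give yields per starting node and per survivor, because shaking can cause erratic losses.
6. Subtract control yield from dosed yield, adding a confidence interval and Fisher's exact test. Only the excess can be credited to oryzalin.
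7. Record low yields lacking this comparison as "polyploids recovered, drug contribution unknown." Keep stable tetraploids, which are useful whatever their origin.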